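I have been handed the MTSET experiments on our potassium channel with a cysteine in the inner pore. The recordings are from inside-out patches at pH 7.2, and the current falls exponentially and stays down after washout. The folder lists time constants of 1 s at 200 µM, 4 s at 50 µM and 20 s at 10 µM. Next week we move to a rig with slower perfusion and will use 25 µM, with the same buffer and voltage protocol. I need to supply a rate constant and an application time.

Can I simply scale by concentration? That fails when the reagent spends most of its time waiting for something else, such as a slow movement that exposes the cysteine, as can happen with millimolar MTS reagents in a pore. The time constant then approaches a floor, and dilution slows modification much less than expected.

The folder already answers this. Concentration multiplied by time constant is 200 µM·s for all three entries, across a twentyfold range. A plot of τ against 1/C therefore runs through the origin, with no floor worth fitting. My new concentration lies inside that range, and the pH and gating conditions are unchanged, so the ordinary bimolecular treatment is right.

That gives k = 1/(τC) = 1/(4 s × 0.000050 M) = 5,000 M⁻¹ s⁻¹. At 25 µM, τ should be 8 s. Five time constants bring the reaction to about 99% completion, so I will apply freshly diluted reagent for 40 s and read the remaining current after washout.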